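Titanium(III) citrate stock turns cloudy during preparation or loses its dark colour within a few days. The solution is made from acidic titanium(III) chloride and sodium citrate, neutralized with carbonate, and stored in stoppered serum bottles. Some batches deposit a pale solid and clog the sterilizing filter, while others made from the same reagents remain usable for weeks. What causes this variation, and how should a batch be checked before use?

The likeliest cause is uneven neutralization, with oxygen leaks explaining the later fading. Local pH spikes hydrolyse titanium before citrate can protect it, while air converts dark Ti(III) to colourless Ti(IV), which can deposit as pale hydrous oxide. Clouding during preparation points to pH or too little citrate, individual bottles fading points to stoppers, and a whole batch fading suggests air exposure or pH overshoot during preparation.

Keep at least two citrates per titanium. Under nitrogen, add 5 mL of 15% titanium(III) chloride to 60 mL of anoxic 0.2 M sodium citrate. Add anoxic carbonate dropwise with vigorous stirring, venting the carbon dioxide, and approach pH 7 slowly because the pH rises as gas leaves. Filter anoxically into bottles with new, thick butyl stoppers, and store small portions in the dark under slight nitrogen pressure. If clouding persists, double the citrate and try fresh titanium chloride.

Before use, check that a sample is dark, free of particles and near pH 7. It should immediately turn anoxic methyl viologen blue at pH 8. Weak stock can pass that test, so also titrate against standard iron(III) in acid under nitrogen, with thiocyanate as indicator. I would replace anything cloudy or below about 80% of its starting titre, since filtering will not restore its strength.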